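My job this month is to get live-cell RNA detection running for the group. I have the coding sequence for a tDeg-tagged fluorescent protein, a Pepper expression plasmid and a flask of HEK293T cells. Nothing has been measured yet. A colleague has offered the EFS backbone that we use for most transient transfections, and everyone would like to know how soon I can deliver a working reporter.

I need cells without Pepper to be dark, which means degradation must keep up with synthesis. EFS sounds moderate, yet it can apparently exceed that capacity, leaving bright controls and only about twofold contrast. Going too low would cost me signal. I will therefore clone UbC and miniCMV versions and measure each with and without Pepper, at matched aptamer expression and our intended readout time. I will divide the means and keep the highest ratio with a nearly dark control and usable brightness. UbC should win, but the evidence is slim enough to warrant checking.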